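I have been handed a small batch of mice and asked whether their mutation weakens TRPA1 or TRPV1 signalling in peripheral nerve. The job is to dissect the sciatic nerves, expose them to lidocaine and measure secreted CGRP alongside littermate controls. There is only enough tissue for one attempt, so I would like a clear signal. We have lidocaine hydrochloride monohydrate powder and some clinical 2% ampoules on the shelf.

The CGRP I collect can come from two sources. Lidocaine opens TRPA1 and TRPV1, letting in calcium that triggers secretion. At around 30 mM it also provokes secretion without them, partly by mobilising calcium inside the nerve.

My instinct to push the dose is therefore wrong. At 30 mM my controls would give less, channel-deficient nerves would give more, and I could call a dead channel healthy. Undiluted ampoules, at roughly 74 mM, are out too. At 10 mM, losing either channel should cost upwards of nine tenths of the signal.

I will spend all my tissue at 10 mM, which means 2.89 mg/mL of our powder in carbogen-gassed synthetic interstitial fluid with 1.5 mM calcium, pH 7.4. After a 30-minute wash at 32°C, each nerve gets five minutes apiece in buffer, buffer, lidocaine and buffer. I will subtract fraction two from fraction three and run a Mann–Whitney test.

I cannot claim that this dose is optimal, and a vanished response will not tell me which channel is affected.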